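Slow change looks like no change when observation ends too soon.

Some ceramic bone implants appear gentle to red blood cells after one hour but rupture many within a day. The ceramics go on reacting with the liquid, possibly making it harmful, so a short test misses the damage.

Similarly, certain mutant Toxoplasma parasites outlast a drug but grow slowly in it. Survival is scored from bare patches in host cells, and theirs need about twelve days to appear, so the standard week records them as dead.

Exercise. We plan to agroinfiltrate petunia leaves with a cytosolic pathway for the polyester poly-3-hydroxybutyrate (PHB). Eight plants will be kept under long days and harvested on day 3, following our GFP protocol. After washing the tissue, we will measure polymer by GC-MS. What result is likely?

Solution. A cumulative outcome is again being read on a faster assay's timetable, where delay passes for absence. Polymer corresponds to the ruptured cells or bare patches, so suspect a false negative that makes petunia seem unsuitable. Here, though, expression also fades, and time alone may be insufficient.

In Nicotiana benthamiana, cytosolic PHB can escape detection at peak reporter expression, on days 3–5, probably because it forms slowly. Infiltrating the same areas again on day 5 and harvesting on day 13 gives quantifiable polymer. Pilot that schedule in petunia, with fresh cultures, pathway-free controls and a day-3 set, even if toxicity tempts you to finish early. Polymer appearing only in the later set would confirm the suspicion.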